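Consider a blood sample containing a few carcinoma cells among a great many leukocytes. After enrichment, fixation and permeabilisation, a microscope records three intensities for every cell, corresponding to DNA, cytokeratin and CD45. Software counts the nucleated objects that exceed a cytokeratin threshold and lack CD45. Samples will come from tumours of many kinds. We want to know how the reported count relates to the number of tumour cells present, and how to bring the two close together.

The natural first choice is a cocktail of dye-conjugated antibodies covering most cytokeratins. Suppose a cell binds N antibodies, each of brightness b. It is counted only if Nb exceeds the threshold T. Therefore:

Count = cells present × fraction retained × fraction of retained cells above T.

Pooling clones raises N only as far as the available protein allows. With little cytokeratin, roughly nine-tenths of cells can escape detection despite broad coverage.

Now let each unlabelled primary bind m secondaries of brightness s. The signal becomes Nms, and the required N falls from T/b to T/(ms). This rescues many dim cells, but cannot help cells that are lost or lack cytokeratin.

The secondary must also ignore the CD45 antibody, or leukocytes will gain the same colour. Hence the subclasses must differ.

Accordingly, incubate Fc-blocked cells with unlabelled IgG1 clones CK3-6H5, AE1 and AE3 (5 µg/mL, 30 minutes). Follow with Alexa Fluor 488 anti-mouse IgG1 (10 µg/mL, 20 minutes), alongside IgG2a CD45-PE and DAPI, washing three times after each incubation.

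The separate contributions of dye, concentration and amplification are uncertain. Check the overall gain by staining matched aliquots of your weakest line both ways.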